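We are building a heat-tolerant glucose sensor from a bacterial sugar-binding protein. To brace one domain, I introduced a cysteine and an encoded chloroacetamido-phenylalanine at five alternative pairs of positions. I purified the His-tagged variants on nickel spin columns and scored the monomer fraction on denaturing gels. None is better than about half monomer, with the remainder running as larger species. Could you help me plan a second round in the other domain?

Give the first domain another test before you leave it. Combining this electrophile with a His tag and nickel purification can link chains together even where the staple fits well, so your scores may reflect the preparation.

Rebuild the variants with no tag encoded, because proteolytic removal could be too late. Capture them by ion exchange at a pH where the protein is stable. Use an anion exchanger if that pH is above its isoelectric point, or a cation exchanger if it is below. Watch for amber-truncated fragments when pooling.

Next, give each pool a night near pH 8.5 to promote stapling, move it into neutral buffer, and score the gels again alongside the unstapled parent. Look for a 36 Da decrease by intact mass. Clear residual dimer by size exclusion, then check thermal stability and glucose response, since closure guarantees neither.

This precaution rests on limited experience with myoglobin and may not transfer to your sensor. If untagged purification is laborious, compare both routes on one variant before converting all five.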